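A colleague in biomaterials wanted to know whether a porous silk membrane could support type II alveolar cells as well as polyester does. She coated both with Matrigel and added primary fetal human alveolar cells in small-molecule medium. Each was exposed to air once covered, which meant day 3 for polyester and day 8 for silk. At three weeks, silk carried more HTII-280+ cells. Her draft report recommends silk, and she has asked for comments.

Such a difference can come from unequal time under medium. In these cultures, type II cells accumulate after confluence and fare better submerged, so lifting at closure may shortchange both materials, and here their schedules also differed by five days. The counts cannot yet be credited to silk. Repeat with both membranes submerged through day 14, followed by a week in air for junction and surfactant maturation. Compare HTII-280+ percentages and densities. Because this timing is unverified on silk, also stain submerged samples on days 3, 7, 14, and 21.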